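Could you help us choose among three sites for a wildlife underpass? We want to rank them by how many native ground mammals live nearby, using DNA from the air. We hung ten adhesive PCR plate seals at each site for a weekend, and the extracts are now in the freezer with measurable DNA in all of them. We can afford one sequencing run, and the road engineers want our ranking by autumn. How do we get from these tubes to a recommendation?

Before spending that run, amplify a few extracts and look at a gel. Plate seals tend to produce several bands of different lengths, and measurable DNA does not guarantee usable mammal DNA. What species such extracts would yield is unknown, making them a poor basis for siting a crossing.

If you see that pattern, resample, because inhibitor cleanup or altered lysis is unlikely to help. Hang fifteen or more dry sterile cotton gauze squares, 7.5 cm across, per site for two days. Extract each whole with DNeasy Blood & Tissue, lysing for an hour without bead beating. Keep to that kit, as a substitute can forfeit around half the taxa. This pairing has had little testing across habitats, so confirm clean bands before ordering libraries.

Run mammal primers with a human blocker and general vertebrate primers, pooling triplicates for each. Rank sites by native ground mammal richness at equal effort, leaving out pets and livestock. Treat close rankings as unresolved while accumulation curves still climb, and never read a missed species as absent.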